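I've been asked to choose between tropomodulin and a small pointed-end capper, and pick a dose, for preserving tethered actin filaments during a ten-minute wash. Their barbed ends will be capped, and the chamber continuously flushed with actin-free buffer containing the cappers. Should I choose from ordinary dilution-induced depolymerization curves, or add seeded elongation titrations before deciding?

I'd be ranking inhibitors with the reaction running only one way. That goes wrong when the ranking is then applied to the opposite direction, where potency can differ. Some pointed-end cappers stop growth at a hundredth of the dose that slows shrinkage, so depolymerization makes them look poor at a job they do well.

Is there any growth to stop here? The buffer brings no actin, and the flow removes whatever dissociates. These ends can only lose subunits, which is exactly what the dilution assay measures.

Depolymerization curves it is. I'll incubate capped pyrene filaments with a series of each protein, dilute well below 0.6 µM actin, fit single exponentials, and normalize to the rate without pointed-end capper. Then I'll take the better protector at a dose near its plateau.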